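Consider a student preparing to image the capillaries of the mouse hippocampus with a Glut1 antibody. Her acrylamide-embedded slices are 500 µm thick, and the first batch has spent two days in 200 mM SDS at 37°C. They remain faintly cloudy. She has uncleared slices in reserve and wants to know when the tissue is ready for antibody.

It is probably ready now. Such slices label best after one or two days, and a third reduces labeling depth, most likely by harming epitopes. Waiting for the haze to vanish can therefore cost her the deep capillaries. Because experience differs among labs, she should check by clearing reserve slices for 24, 48 and 72 hours and staining each for one day. In identically acquired stacks, she subtracts mean background from mean vessel intensity, plane by plane. The best schedule leaves vessels bright and puts the half-maximum point farthest from the surface.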